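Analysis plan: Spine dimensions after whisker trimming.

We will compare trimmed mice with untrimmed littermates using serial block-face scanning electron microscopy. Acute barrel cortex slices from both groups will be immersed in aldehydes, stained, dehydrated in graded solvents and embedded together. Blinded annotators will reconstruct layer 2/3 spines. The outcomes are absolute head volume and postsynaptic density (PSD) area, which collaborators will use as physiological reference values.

Heads and PSDs will be calibrated separately, because this processing can shrink heads substantially while sparing PSDs. Processing the groups together does not protect absolute values, and uniform scaling would inflate PSDs. Initially, we will multiply head diameters by 1.22, head volumes by 1.81 and PSD areas by 1. Since published findings conflict, we will check both structures against high-pressure-frozen tissue from the same animals in each group. The multiplier k that best aligns fixed with frozen head-profile areas, by minimum χ², will give the final volume factor, (√k)³.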